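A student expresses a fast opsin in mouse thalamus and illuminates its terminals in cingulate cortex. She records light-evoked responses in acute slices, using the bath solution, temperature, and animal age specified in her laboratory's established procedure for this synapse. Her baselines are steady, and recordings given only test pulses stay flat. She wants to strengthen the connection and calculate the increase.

Most people would try the established theta-burst protocol with 100 Hz bursts, and here they are right.

Write the later amplitude as A = B × D × P, for baseline B, drift factor D, and plasticity factor P. Flat controls give D ≈ 1, so the percentage increase is 100 × (A/B − 1).

In awake animals, results are mixed and need checking: orbitofrontal–striatal P can stay near one after theta-burst or 5 Hz, yet fall sharply after sustained 60 Hz. She is using slices, however, so no transfer is involved. She should induce as usual and confirm the increase.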